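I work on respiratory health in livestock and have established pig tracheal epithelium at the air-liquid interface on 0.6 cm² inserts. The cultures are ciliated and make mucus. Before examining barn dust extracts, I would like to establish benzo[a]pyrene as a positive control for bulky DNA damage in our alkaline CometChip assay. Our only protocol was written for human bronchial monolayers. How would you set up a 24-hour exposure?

I would first lower the hydroxyurea (HU) and cytarabine (AraC) used to accumulate repair breaks. In human bronchial cells, differentiation reduces tolerance, so the conventional 1 mM/10 µM combination damages controls and narrows the measurable range. Omitting both can hide benzo[a]pyrene altogether.

Make 0.25 mM HU/2.5 µM AraC your midpoint. That figure comes from limited human work, and you must verify it in pig tissue.

Prepare basal media containing HU/AraC at 0/0, 0.125/1.25, 0.25/2.5, 0.5/5 and 1/10, in mM and µM respectively, and leave them throughout exposure. For each, give washed inserts vehicle or 46 µL of 7.5 µg/mL benzo[a]pyrene in buffered saline with 0.5% DMSO. This delivers roughly 0.57 µg/cm².

Adopt a combination that shows the response without injuring cells or lifting vehicle tail DNA beyond 20–30%. If nothing responds, check CYP1A1 induction before increasing inhibitors, because benzo[a]pyrene requires metabolic activation. Ethyl methanesulfonate cannot confirm that your inhibitors work, as it should be positive without them too.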